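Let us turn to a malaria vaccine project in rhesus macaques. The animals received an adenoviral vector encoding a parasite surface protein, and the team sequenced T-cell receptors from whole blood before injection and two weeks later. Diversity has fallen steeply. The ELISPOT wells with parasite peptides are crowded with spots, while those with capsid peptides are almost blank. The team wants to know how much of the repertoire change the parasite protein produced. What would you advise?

Sequence macaques given the empty vector, matched for production, dose, route and schedule, before crediting the protein with anything. A vector with no insert can lower blood diversity about as much as the vaccine, even tenfold. That figure rests on limited mouse lentiviral evidence, so your controls must tell you the size in macaques.

What about those blank wells? Remember that ELISPOT counts cells making one cytokine against whatever you supplied. Sequencing registers every expansion, which may include responses to other particle proteins or producer-cell residues.

So bleed both groups around each injection and downsample to equal depth. From the clonotype frequencies p, calculate D = exp(−Σ p ln p), then log10(D_after/D_before) for each animal. Only the change beyond that in controls supports an antigen effect.

If the drops match, the vaccine may still have worked. Compare the share held by clonotypes above 1%, and V and J usage, because these can separate groups that diversity cannot. Then confirm your candidates in cells sorted with peptide–MHC multimers.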